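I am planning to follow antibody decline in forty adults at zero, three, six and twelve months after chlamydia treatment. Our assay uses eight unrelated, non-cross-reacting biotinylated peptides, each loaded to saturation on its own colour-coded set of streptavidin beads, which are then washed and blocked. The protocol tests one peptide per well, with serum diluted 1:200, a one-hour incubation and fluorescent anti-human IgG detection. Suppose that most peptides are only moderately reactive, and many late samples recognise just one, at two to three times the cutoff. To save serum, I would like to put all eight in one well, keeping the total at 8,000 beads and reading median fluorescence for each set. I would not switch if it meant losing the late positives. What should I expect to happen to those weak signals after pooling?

The tempting prediction is an eightfold loss, since each peptide goes from 8,000 beads to 8,000/8 = 1,000. But median fluorescence measures the brightness of a typical bead, and each bead still carries the same amount of peptide. A thousand beads per set is ample for a stable median with ordinary recovery.

Could the sets compete? Your peptides do not cross-react, so they draw on different antibodies. Peptide exchange should be slight on washed, blocked streptavidin beads over an hour. Competition for detection antibody is also unlikely, because total bead surface is unchanged and most responses are moderate.

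That suggests unchanged signals, provided the present 8,000 beads capture only a small fraction of their antibody. Nothing you describe establishes this. Saturating beads with peptide does not put antibody in excess, and a weak late serum at 1:200 may contain very little. If the beads deplete it, pooling will share that antibody among fewer beads, making each brighter. The gain could approach eightfold with nearly complete capture, although weak affinity or slow binding would leave little or none.

Any gain could differ between samples, so mixing formats might distort the decline. Low-level reactivity in negative sera could also rise, shifting the cutoff.

I would pool, using that format for all four time points. Expect the weak signals to hold or increase. I am fairly confident you will keep the late positives, but cannot predict the size of any gain. Before switching, run a few weak sera in both formats, and re-establish each peptide's cutoff with negative sera in the pooled format.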